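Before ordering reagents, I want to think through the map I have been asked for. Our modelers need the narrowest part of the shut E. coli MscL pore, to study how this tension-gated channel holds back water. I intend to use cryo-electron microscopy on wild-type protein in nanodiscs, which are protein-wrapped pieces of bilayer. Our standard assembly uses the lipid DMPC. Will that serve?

When is DMPC the wrong choice? It fails people who hope that a thin membrane will spread the channel out. In nanodiscs, E. coli MscL remains closed in DMPC or DOPC, and it is the long, saturated DSPC that flattens and partly expands it.

My modelers want the shut pore, however, and that is exactly what DMPC supplies. Moving to DSPC would take me away from their target. I will order DMPC, assemble the discs in our standard way and collect as usual.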